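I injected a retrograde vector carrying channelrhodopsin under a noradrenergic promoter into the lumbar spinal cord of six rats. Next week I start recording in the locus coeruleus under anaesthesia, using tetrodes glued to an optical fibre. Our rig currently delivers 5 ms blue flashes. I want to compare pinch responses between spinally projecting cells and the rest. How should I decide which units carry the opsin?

Let long pulses decide. Give ten to twenty 1 s pulses, 15–20 s apart. Tag units whose firing consistently exceeds the preceding second (paired permutation test, p < 0.01) with unchanged waveforms. Latency and jitter largely reflect photocurrent size, so demanding locking to your flashes would discard roughly a third to a half of excited cells. Slow responses count because activating noradrenergic cells appears to inhibit, rather than excite, untransduced neighbours. Evidence is thin and laboratories report mixed results, so confirm noradrenergic-only expression histologically and check some slow units by antidromic collision.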